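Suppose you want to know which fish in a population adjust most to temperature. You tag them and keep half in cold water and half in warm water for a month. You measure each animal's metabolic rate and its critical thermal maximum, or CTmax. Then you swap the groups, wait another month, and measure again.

That swap looks fair, but warm acclimation and testing can leave CTmax about a degree higher, and metabolism lower, after a month of cold. Earlier cold seems to leave warm readings alone. With nothing to cancel it, averaging the orders only halves the bias. So run every fish cold first, or allow six to eight weeks after cooling. If you use both orders, compare them separately at each temperature, with confidence intervals. The evidence comes from killifish alone and these schedules are untested, so that comparison is your check.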